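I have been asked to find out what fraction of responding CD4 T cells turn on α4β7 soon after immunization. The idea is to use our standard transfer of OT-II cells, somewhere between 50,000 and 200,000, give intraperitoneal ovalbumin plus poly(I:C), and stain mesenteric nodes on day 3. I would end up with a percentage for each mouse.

A large transfer paired with a day 3 readout is what catches my eye. That many cells gives a higher α4β7+ donor fraction in these nodes than 5,000 would, so my number would partly reflect the cell dose. The gap closes by day 5, which makes a later check useless to me.

I'll add mice given 5,000 cells, immunize them identically and collect everyone's nodes together on day 3. Then I'll report the high-dose percentage minus the low-dose percentage, with its confidence interval and both transfer sizes.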